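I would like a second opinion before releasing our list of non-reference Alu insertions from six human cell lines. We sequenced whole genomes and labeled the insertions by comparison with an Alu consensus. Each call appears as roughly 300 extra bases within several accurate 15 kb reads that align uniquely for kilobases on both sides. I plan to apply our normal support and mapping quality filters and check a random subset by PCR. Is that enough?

Yes, go ahead as planned. Extra masking matters when an insertion is inferred from a mate or read segment matching the consensus. Existing 7SL RNA loci can then pass for new Alus, and ordinary pairs reaching into reference Alus can imply insertions a fragment length away. Your reads, however, contain each whole insertion and both unique flanks, so you observe the added sequence directly. Resemblance to a neighboring repeat cannot supply those extra bases. Keep your normal filters and PCR checks, since masking around 7SL loci or widely around Alus would discard real insertions.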